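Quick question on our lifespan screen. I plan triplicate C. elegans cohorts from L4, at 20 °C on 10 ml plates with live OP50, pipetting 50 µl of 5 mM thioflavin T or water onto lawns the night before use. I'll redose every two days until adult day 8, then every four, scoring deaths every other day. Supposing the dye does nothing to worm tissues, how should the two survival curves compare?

I'm measuring time to death, and on live OP50 that reflects the bacteria as well as the worm. Proliferating E. coli colonise the ageing gut and infect the pharynx, and stopping their growth lengthens life appreciably. So a dye that does nothing to worm tissues could still move the curve.

Is thioflavin T likely to affect the lawn? It is a membrane-permeant cation, the kind of compound that bacteria accumulate through their membrane potential and that inhibits growth at sufficient concentration. Spread through the plate, the dose is only 25 µM, which might do little. But the bacteria first meet it at 5 mM, 200 times higher, and will retain some as the rest diffuses away overnight. Each redose repeats that exposure, including through early adulthood when infection takes hold. The lawn needn't be sterilised, only made less able to colonise, and it could still look normal. I think that is likely here, and water does nothing to control for it.

I would therefore expect the thioflavin T curve to lie to the right of the control, probably with fewer early deaths, even with no action on the worms. The size needs measuring, but it could pass for an anti-ageing hit. I would run both treatments on killed or carbenicillin-arrested OP50 alongside the live lawns, and take viable counts from dosed lawns. If the benefit is bacterial, the curves should converge once the food cannot grow.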